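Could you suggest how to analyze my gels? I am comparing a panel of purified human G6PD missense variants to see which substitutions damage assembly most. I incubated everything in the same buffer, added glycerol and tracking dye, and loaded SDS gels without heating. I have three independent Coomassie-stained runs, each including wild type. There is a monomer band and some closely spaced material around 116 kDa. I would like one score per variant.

Use the share of signal in the slowest dimer band, and count a high score as bad. Total surviving dimer sounds sensible because monomers are inactive, but it can reward your most damaged proteins. Healthy enzyme ends up roughly 70% monomer on this partially native gel. Variants that lose structural NADP+ binding can form a faulty dimer that holds together and lags behind the normal one.

Draw separate boxes for the top, middle and bottom dimer bands, plus one for monomer. After background subtraction, divide each intensity by the four-box total for its lane. Compare each fraction with wild type across your runs by one-way ANOVA and Dunnett's test. Use your own wild-type baseline, since the 70% figure applies to Western blots.

Flag anything that gains top dimer and loses monomer, keeping the order among those tentative. Variants that look normal stay tied until you measure specific activity and thermostability.

Experience with this readout differs between laboratories, so verify your flags with enzyme assays and size-exclusion chromatography. Also make sure the lag vanishes in boiled, reduced samples.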